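Things of different origin can give bands of the same size, and are then usually taken for the one that was wanted. In plant gene replacement, a PCR product of the right length seems to show that donor DNA has reached its target. But the donor can recreate that junction and settle elsewhere. Successes are overcounted unless a separate test, inheritance in the offspring, distinguishes them.

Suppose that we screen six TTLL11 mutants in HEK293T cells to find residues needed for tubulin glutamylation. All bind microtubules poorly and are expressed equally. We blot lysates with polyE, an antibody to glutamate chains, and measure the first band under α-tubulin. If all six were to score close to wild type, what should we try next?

Before building more mutants, notice that position alone vouches for this band. Any other product that appears there will keep the score high after the intended one has gone. The band corresponds to the plant junction, and a second glutamylated protein to the misplaced donor.

These cells contain such a protein. Its identity is unknown, but it migrates between α- and β-tubulin and remains a substrate for binding-defective TTLL11. Measuring it would lead us to dismiss residues that matter. Unlike the identical junctions, however, these proteins can be parted on a gel.

The next step is therefore to rerun the same lysates and identify β independently. Cast a 10% gel at pH 9 with 74:1 acrylamide:bis and 0.1% SDS of a grade that separates tubulins, and start with 150 V for 80 minutes. Detect each tubulin with its own antibody. Include the binding mutant I594W, which should keep the middle band while losing tubulin signal. Then rescore all six using β alone, with the middle band outside the box.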